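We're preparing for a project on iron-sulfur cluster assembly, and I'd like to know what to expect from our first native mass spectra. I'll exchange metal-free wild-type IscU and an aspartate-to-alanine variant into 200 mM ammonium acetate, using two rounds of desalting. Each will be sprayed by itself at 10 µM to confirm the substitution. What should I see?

Most people would worry about sodium adducts blurring the peaks, but your two rounds of desalting should deal with those.

What catches my eye is a protein bathed in a far more abundant salt, since weak binding at that excess can hamper catalysis. When IscS is building clusters on IscU, ammonium acetate does slow the reaction, and people following the kinetics use ammonium formate and compare it optically with Tris/NaCl.

That problem requires a reaction to be under way. You are weighing a purified protein alone, with no enzyme or substrates, and acetate doesn't alter the mass of its chain. It is a good buffer for this job, so go ahead as planned. Expect a series of charge states for each protein, possibly broad because metal-free IscU can be partly disordered, and, after deconvolution, a variant about 44 Da lighter than the wild type.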